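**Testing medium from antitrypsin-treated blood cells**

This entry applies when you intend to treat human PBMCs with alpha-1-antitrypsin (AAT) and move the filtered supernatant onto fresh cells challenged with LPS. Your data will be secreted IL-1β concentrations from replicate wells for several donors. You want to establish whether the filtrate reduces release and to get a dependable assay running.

Choose native Zemaira as your AAT. Its filtrate reduces IL-1β release by approximately one quarter to one half. Filtrates prepared with Prolastin, recombinant AAT or affinity-purified AAT produce no detectable decrease, however carefully you match concentration and buffer.

1. Exchange the Zemaira into PBS. Guard against oxidants, as chemical oxidation eliminates its activity here.
2. Add it to PBMCs at 4 mg/ml in serum-free RPMI and leave it for 30 minutes.
3. Set up two parallel incubations, one of cells with PBS and one of AAT without cells.
4. Put all supernatants through 3 kDa filters to remove intact AAT, which suppresses IL-1β directly.
5. Incubate fresh PBMCs in the filtrates with 1 µg/ml LPS for six hours.
6. Assay secreted IL-1β. Its mRNA will not reveal the effect.

**Will this certainly work?** It is not guaranteed. Zemaira's effect is established in total and adherent PBMCs from healthy donors, but not across lots, with serum or in patient cells. Buying another thiol-rich product or reducing an inactive one is an unproven remedy. Although free Cys232 probably explains the activity, oxidation could be destroying some other essential feature.

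**If you need a different product,** run it beside Zemaira in several donors, with the PBS control and a cell-free control for each product. Count it as active when release falls consistently below the same donor's PBS value by more than replicate scatter. This establishes whether it works without identifying the reason. Then act on the outcome:

- If any cell-free filtrate inhibits, correct carryover before judging the products.
- If both products fail, examine the assay and the Zemaira lot.
- If your alternative is active, keep it.
- If Zemaira alone is active, proceed with Zemaira.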